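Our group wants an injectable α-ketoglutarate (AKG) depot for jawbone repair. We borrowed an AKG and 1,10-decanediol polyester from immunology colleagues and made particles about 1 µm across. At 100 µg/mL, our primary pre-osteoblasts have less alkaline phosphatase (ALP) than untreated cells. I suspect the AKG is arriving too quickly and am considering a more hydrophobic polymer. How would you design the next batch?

I would go more hydrophilic and switch to 1,8-octanediol. Pre-osteoblasts swallow these particles and receive as much diol as AKG. Decanediol is less well tolerated, and changing the diol can turn suppression into stimulation. Your dose yields at most 100/284, or 0.35 mM, decanediol. That is below the roughly 1 mM at which the free diol slows growth, but uptake may concentrate it inside cells.

1. Melt equal masses of AKG and octanediol, and stir without catalyst for 36 hours at 120 °C under vacuum.
2. Precipitate the polymer from dichloromethane into methanol.
3. Emulsify 50 mg in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol. Probe-sonicate for two minutes, since smaller particles tend to work better, then evaporate and wash.
4. Titrate around 20–30 µg per well in 24-well plates.

Accept the batch only if ALP and mineralization beat untreated cells, free diol and size-matched PLGA. Check macrophages with and without lipopolysaccharide too, because decanediol particles can heighten inflammation. This ranking rests on limited culture work, so verify it in your cells.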